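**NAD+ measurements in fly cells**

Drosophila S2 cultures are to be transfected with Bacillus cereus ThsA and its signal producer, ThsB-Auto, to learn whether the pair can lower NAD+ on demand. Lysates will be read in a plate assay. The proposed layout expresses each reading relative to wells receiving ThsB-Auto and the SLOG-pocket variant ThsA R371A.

A quick ratio to R371A will understate signal-driven depletion if that mutant is overactive. It is overactive when overexpressed in eds1 Nicotiana benthamiana leaves, where it lowers NAD+ more than unstimulated wild type and kills tissue without ThsB. In fly cells, assume neither that it is quiet nor that it is autoactive.

1. Transfect R371A and wild type separately, with equal DNA and no ThsB. This is the comparison that exposes excess activity, and purified protein would miss any activation by a host metabolite.
2. Include empty vector and catalytically dead ThsA N112A, which reveal wild type's basal consumption.
3. Measure NAD+ in at least three independent transfections, so that one uneven delivery cannot decide the outcome.
4. Disqualify R371A if it leaves less NAD+ than wild type. Otherwise, confirm accumulation and a lack of response to ThsB-Auto, because a missing protein also looks signal-blind.
5. Lay out the main plate with controls that each remove one catalytic activity. Include N112A plus ThsB-Auto, and normalize to wild-type ThsA plus inactive ThsB-Auto E85Q.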